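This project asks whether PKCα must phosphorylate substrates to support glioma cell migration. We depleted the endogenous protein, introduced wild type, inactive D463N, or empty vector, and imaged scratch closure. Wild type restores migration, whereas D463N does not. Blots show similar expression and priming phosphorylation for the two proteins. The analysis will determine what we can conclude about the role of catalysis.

Rescue data reflect everything a substitution changes, including conformation and partner binding. Although folded and primed, D463N binds ATP over 1,000-fold more weakly than wild type and is regulated differently in cells. The equally inactive D463H loses about 100-fold in affinity and mimics or exaggerates wild-type behavior. Our present result therefore cannot establish a catalytic requirement.

1. We will add D463H to the existing three conditions. This is the addition most likely to change our conclusion. We will avoid mutating the ATP-binding lysine, which can also impair priming.

2. We will measure ATP and ADP affinities by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂, and twofold nucleotide dilutions from millimolar concentrations. Unsaturated curves will yield lower bounds on Kd. A single-concentration thermal shift is insufficient because nucleotides stabilize both mutants.

3. We will estimate occupancy as [ATP]/([ATP] + Kd), neglecting ADP competition. Assuming 2 mM ATP and a wild-type Kd of 5 µM, affinity losses of 100-fold and 1,000-fold leave 80% and 29% occupancy.

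4. We will follow dephosphorylation, degradation, and partitioning in 1% Triton X-100 after 0, 4, and 24 hours of 500 nM PMA, giving most weight to the mutant that tracks wild type.

5. We will repeat the scratch assay with every construct at matched protein levels.

Rescue by either mutant will mean catalysis is dispensable here. Because D463H is a gain-of-function allele that might bypass a normal requirement, we will check whether it outperforms wild type at endogenous expression. Failure of both, with one regulated almost normally, will support a catalytic requirement. We would corroborate this by acute inhibition, recognizing that ATP-competitive inhibitors also alter conformation.

Cellular evidence for the allele difference comes mainly from overexpression in one glioma line, and occupancy remains an unproven explanation. Results elsewhere are mixed, so anyone following this plan should use step 4 to check their own cells.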